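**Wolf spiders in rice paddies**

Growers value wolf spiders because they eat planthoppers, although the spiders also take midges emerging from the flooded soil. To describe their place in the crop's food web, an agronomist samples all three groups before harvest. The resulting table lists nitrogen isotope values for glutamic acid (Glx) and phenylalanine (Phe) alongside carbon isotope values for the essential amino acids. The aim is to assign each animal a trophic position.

Spiders and insects require different formulas. Let D be δ15N_Glx − δ15N_Phe. An insect raises D by roughly 7.6‰ over its food, whereas a spider seems to raise it by just 1.9‰. Treating them alike costs the spider three quarters of a level, so one living on strict herbivores scores 2.25 and looks almost herbivorous itself. Because the insect steps remain normal, keep the usual divisor and separate out the final transfer:

Spider trophic position = 2 + (D − β_mix − 1.89) / 7.64

Apply it as follows.

1. Use the carbon data to estimate each animal's algal share of protein, f. Rice is a C3 plant, so the producer baseline is β_mix = 3.4 × f − 8.4 × (1 − f). Verify that the midges rely on algae, since protein from rotting straw counts as terrestrial. Misjudging f by 0.1 moves the answer by about 0.15.

2. Place each insect at 1 + (D − β_mix) / 7.64, using its own f. Do not calibrate the baseline by fixing insects at level 2, because omnivory and microbes can lift them higher.

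3. Test the spider term by taking spider D minus the D of the lowest prey, separately for the algal, living plant and litter channels. Intervening consumers inflate this gap, making it a rough ceiling. A gap far short of 7.6‰ counts against ordinary enrichment.

4. Carry the errors in f and D through the calculation, along with standard deviations of 1.39‰ on 1.89, 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

5. Confirm that the spiders lie roughly a level above their prey, weighted by dietary share.

The value 1.89 is provisional, though revising it would move every spider equally. Only one spider transfer is allowed for, so cannibalism leads to underestimates. Never extend the term to other paddy predators or to bulk nitrogen data.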